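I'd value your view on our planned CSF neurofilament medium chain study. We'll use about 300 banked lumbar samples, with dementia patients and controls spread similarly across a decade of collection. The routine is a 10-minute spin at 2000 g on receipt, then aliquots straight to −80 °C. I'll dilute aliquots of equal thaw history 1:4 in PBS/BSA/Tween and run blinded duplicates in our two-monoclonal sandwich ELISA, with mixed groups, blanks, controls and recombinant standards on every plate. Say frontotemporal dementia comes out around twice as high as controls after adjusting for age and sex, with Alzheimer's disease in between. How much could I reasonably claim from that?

Let's follow the neurofilament from the axon to the well. It reaches lumbar fluid after hours or longer at body temperature, probably partly as fragments, then waits in a tube until the spin. Could it decay during that wait? CSF has few cells and little protease activity, and we would need controls to lose about half their signal relative to patients. That is implausible under a shared routine, and 2000 g removes cells while leaving soluble protein behind.

Next it spends years at −80 °C, where very little happens. Any slow loss or thaw damage should fall similarly on the groups, because we have balanced collection dates and thaw histories.

Finally it meets the antibodies. BSA and Tween limit sticking to plastic, and dilution reduces matrix differences. Native fragments may read differently from the recombinant standard, but that mainly affects the absolute scale and is unlikely to create a twofold group difference.

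We can reasonably claim that CSF NfM, as measured by this assay, is about twice as high in frontotemporal dementia as in controls after age and sex adjustment, consistent with greater axonal injury. Alzheimer's disease is intermediate, with its separation from either group resting on those confidence intervals. Since neurofilaments rise in many neurological conditions, this group difference doesn't by itself establish disease specificity or individual diagnostic accuracy.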